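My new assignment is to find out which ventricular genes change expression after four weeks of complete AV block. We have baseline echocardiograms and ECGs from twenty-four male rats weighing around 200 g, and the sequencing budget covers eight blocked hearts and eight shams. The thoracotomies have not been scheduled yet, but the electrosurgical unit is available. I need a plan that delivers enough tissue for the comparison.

Most people would first push a needle electrode into the node. Once powered, it clings and tears on removal, so hemorrhage could leave me too few hearts to sequence. Surface coagulation reaches deep enough. I will set a smooth, rounded 0.8 mm tip on the muscle between the aortic root fat pad and aorta, avoiding the vessel, and apply 25 W for 3 seconds. A 2 mm tip usually hits the aorta fatally. Success varies across laboratories, so I must verify survival and four-week block in a pilot before booking sequencing.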